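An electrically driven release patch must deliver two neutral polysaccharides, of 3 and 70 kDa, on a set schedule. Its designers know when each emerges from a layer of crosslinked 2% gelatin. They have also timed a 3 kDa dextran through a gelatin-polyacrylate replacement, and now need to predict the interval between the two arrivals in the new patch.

Ordinarily one rescales both arrival times by the same factor, but this preserves an order that may reverse. The larger solute can have roughly half the smaller one's mobility in gelatin, yet about 50% more with polyacrylate, so it may arrive first. Because the evidence is slight and laboratories disagree, verify the order yourself. Run neutral 3, 10 and 70 kDa dextrans through both gels in the release medium. Obtain each mobility from front speeds with field E on and off, μ = (v_on − v_off)/E, then estimate each arrival separately as thickness/(μE).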